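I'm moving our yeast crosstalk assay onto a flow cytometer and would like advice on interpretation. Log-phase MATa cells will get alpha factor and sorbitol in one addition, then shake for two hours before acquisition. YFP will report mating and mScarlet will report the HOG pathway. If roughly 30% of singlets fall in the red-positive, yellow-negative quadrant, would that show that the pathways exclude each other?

That quadrant could hold dead cells. Together, 1 M sorbitol and 10 µM alpha factor kill about a third within two hours, and death can produce false red signal. Switch to 0.75 M KCl with 10 µM alpha factor, a chemically different, osmotically stronger recipe that kills about fivefold fewer. Check treated aliquots with 0.01% methylene blue. Run identically treated, unstained, reporter-free cells, where any new red is an artifact. Gate out dead cells with a spectrally separate viability dye, since YFP-negative cells may just be delayed, and interpret only the living population.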